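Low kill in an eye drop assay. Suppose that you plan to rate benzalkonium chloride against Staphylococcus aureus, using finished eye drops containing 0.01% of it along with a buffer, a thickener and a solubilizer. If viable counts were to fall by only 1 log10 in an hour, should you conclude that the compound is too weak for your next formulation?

That reading would describe the drops as a whole, and an excipient may be masking the compound's strength. This happens with a related surfactant against SARS-CoV-2 in vitro: benzoate weakens cetylpyridinium chloride, and a mouthwash containing both can achieve about 3 log10 in half a minute, compared with over 5 for 0.07% surfactant alone. That does not establish suppression in your drops, but the same diagnostic is the first thing to try.

Prepare 0.01% benzalkonium chloride alone. Then prepare three more solutions at that strength, each containing just one of the buffer, thickener or solubilizer at its product concentration. Keep pH, inoculum, organic load and the one-hour exposure identical. Neutralize, plate and calculate log10(untreated count/treated count).

An addition that reproducibly lowers this value identifies an antagonist. If nothing grows with or without an addition, sample earlier before excluding it.

Reject the compound as too weak only if it misses your target by itself. Otherwise, retain it and revise the excipients.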